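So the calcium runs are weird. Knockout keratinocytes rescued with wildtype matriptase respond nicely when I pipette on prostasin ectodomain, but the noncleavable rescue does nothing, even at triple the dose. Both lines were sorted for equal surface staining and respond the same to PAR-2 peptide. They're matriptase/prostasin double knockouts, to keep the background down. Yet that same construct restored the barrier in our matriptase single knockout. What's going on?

Most likely both results are right, and the mutant is missing membrane-anchored prostasin. Your single knockout has that, and the double doesn't. Noncleavable matriptase can support PAR-2 signaling with active, anchored prostasin yet look dead with the ectodomain, probably because the weakly active zymogen needs its partner in the same membrane. Wildtype can be converted to the more active two-chain form, so it responds anyway. Equal staining and peptide responses won't reveal the problem.

To test this, re-express full-length, active prostasin in the double knockouts alongside wildtype, noncleavable or catalytically dead matriptase. Read cumulative PAR-2 tag release over several hours, because calcium misses slow cleavage and chronic activation desensitizes the receptor. If noncleavable beats dead with anchored prostasin but not with ectodomain, the ectodomain was giving you a false negative.

The other possibility is speed. The zymogen's weak intrinsic activity can be enough to build a barrier over days, while a calcium spike may need two-chain matriptase. Your mutant can't make that conversion at any dose.

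To check conversion, treat both lines with prostasin for 0, 2, 10 and 30 minutes, then run reducing blots of lysate and concentrated medium with a catalytic-domain antibody. The roughly 30 kDa chain should rise only in wildtype. Also pretreat wildtype with a matriptase-selective blocking antibody, which should abolish the calcium response. Avoid aprotinin, since it inhibits both proteases. Around 10 nM active matriptase catalytic domain should bypass the defect in the mutant line.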